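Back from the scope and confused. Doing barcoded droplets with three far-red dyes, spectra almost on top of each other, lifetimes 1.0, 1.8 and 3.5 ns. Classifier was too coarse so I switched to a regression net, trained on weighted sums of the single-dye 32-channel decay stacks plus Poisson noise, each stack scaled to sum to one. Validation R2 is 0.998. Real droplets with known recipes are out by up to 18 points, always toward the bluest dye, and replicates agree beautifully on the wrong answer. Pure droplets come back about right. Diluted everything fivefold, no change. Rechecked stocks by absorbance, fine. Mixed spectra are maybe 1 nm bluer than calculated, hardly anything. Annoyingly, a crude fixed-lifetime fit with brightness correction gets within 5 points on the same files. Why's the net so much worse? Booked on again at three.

Your net is most likely reading that 1 nm shift as extra blue dye. Whole-stack scaling preserves tiny spectral differences that work perfectly in synthetic validation but mislead on real mixtures. Your crude fit relies on lifetimes instead.

Before three, sum the stacks at counts per unit concentration and add noise. Then drop dim, noisy channels with one fixed mask, scale each remaining decay to its own smoothed peak height, and retrain. Treat real droplets identically and check against your recipes, since improvement isn't guaranteed.

If you scaled the single-dye stacks before mixing, you're also predicting photon fractions. A twofold brightness difference gives about 17 points at 50:50. To check, divide your current predictions by each dye's brightness, renormalise, and see whether the errors collapse.

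At the scope, record pure droplets at equal concentration and identical settings, plus each 50:50 pair. If bias survives, check wavelength registration and use the fit meanwhile.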